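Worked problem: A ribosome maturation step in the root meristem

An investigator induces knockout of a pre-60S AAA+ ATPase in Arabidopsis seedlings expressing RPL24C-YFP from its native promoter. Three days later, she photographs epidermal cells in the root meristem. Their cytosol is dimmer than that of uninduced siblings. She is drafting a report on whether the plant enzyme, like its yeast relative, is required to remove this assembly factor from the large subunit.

A fluorescence image reports all the tagged protein in a compartment, whether or not it is attached to a ribosomal particle. Less total RPL24C is therefore compatible with more trapped RPL24C. In Arabidopsis, this fusion is strongly cytosolic even in healthy meristems, and failed release brings a decrease where yeast and human cells show an increase. The dimming cannot rule out a role for the enzyme. Nor does it prove one, since lower synthesis or faster degradation would look the same.

The investigator should repeat the experiment with YFP-NOG1-1. Its release is thought, by analogy with yeast, to require prior removal of RPL24C, and its normally nucleolar location makes cytosolic accumulation easy to see. After checking that baseline, she should photograph both groups on day three under identical conditions and test whether the background-corrected cytosolic mean rises. Support for the assay is modest, so her control roots must define the normal range.

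To establish retention itself, she should purify cytosolic 60S fractions from callus six days after induction. Mass spectrometry, normalized to total signal, should show RPL24C, NOG1-1 and BUD20 above control levels.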